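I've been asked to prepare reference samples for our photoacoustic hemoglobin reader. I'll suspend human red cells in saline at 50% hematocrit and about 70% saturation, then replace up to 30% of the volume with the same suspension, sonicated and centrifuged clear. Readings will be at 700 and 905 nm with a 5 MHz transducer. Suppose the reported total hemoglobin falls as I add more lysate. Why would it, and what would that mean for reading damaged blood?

It will fall, roughly one for one, losing about a third at 30% lysate while saturation barely moves. The reading follows the intact cells, even though lysis itself only releases hemoglobin.

The reason is unsettled. Centrifuging may remove hemoglobin with the debris, making my lysate a diluent. Reduced scattering might shorten light paths, but that is untested. Osmotic lysis changes amplitude with nothing removed, so dilution may not be the whole story.

I therefore can't carry this slope over to damaged blood. I'll freeze-thaw some suspension, confirm lysis microscopically, discard nothing and mix it 30:70 with intact suspension. An assay that lyses every cell must confirm equal hemoglobin. In three preparations, I'll compare amplitude with the unlysed control, matching oxygenation, temperature, stirring and geometry. A 30:70 saline dilution must clearly lower the signal.

If only saline lowers it, I'll keep our hemoglobin calibration up to 30% lysis. If the lysate does too, I won't have proved scattering, but I'll stop reporting the signal as total hemoglobin and recalibrate with unspun standards.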